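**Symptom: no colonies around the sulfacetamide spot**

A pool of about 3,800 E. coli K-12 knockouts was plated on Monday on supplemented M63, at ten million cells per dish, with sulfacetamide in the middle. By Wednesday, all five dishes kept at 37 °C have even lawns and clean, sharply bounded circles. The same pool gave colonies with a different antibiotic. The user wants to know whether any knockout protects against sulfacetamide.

**Likely cause:** The dishes are too young to score. Sulfonamide-resistant knockouts can grow very slowly inside the circle while the lawn outside matures on schedule. Success with another antibiotic does not validate the timing, because other classes generally need only 48 hours.

**Remedy:**

1. Photograph the dishes, mark the result as inconclusive and incubate until the following Monday. Keep them from drying out.
2. Give parent-only dishes the same seven days to expose spontaneous mutants and growth from fading inhibition. Repeat with these controls if they were omitted.
3. Sequence up to about 48 colonies per dish, accepting genes seen in at least two separate colonies.
4. Mix each candidate 1:500 with the parent and repeat for seven days. Finding it in at least three of four colonies from the circle is strong confirmation.

**What will not help:** More two-day replicates repeat the error, and drug-free growth rates do not predict the delay.

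**If still empty:** Report no resistance detected under these conditions. Seven days is a working endpoint, and daily photographs will show whether counts have settled.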